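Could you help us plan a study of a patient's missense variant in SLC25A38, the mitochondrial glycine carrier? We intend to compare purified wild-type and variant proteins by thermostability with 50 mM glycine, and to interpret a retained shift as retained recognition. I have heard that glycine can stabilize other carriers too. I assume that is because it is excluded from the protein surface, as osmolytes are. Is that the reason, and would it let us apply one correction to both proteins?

Glycine and alanine at 10 to 50 mM raise the melting temperatures of mitochondrial carriers that have unrelated substrates. Your variant could therefore lose recognition and still shift. The effect does not require transport, but surface exclusion is only a conjecture about how it arises, and I would not base a correction on it. Nor would I count on its being equally large on your two proteins.

Run wild type, variant and several SLC25 carriers with known, unrelated substrates in the same buffer, detergent and lipid. Measure each in triplicate with no compound and with glycine at 10 and 50 mM. Subtract each protein's own baseline, including the variant's, and compare shifts at each concentration.

First check whether wild type clearly exceeds the unrelated carriers. If it does not, this assay cannot report a loss of recognition. If it does, a variant that falls to their level may have impaired recognition, while one that still stands out may retain it. Add those carriers now, and test both proteins for glycine transport before classifying the variant.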